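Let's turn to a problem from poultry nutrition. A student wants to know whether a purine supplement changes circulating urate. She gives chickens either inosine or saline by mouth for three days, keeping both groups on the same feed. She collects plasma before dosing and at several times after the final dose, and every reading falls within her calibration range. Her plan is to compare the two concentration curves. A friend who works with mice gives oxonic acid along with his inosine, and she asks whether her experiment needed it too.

It didn't. Mice have uricase, and blocking it is unreliable. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for up to three days can leave four-hour urate unmoved, and adding inosine yields only about 120 µM. Yet 250 mg/kg daily for a week can raise it in Kunming mice, with kidney injury. Laboratories disagree, so her friend should pilot his regimen and timing instead of extrapolating from injections. But chickens have no functional uricase to block. She should calculate each bird's area under the curve and compare groups as planned.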